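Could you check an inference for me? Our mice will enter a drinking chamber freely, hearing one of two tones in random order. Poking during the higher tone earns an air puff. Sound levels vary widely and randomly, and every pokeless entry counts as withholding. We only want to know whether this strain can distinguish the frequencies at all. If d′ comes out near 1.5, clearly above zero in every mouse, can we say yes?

Loudness is the usual objection, but your randomised levels make it useless as a cue.

What caught my eye is that one score covers events that may be of different kinds. When only some carry an effect, the rest drag the total toward zero. A plant's overall disease score, for instance, can understate a resistance gene that relieves yellowing but leaves curling unchanged.

In chambers like yours, many fleeting entries are probably not attempts to drink. Counting them as withholding raises false alarms and lowers d′, which would matter if you wanted a threshold or were interpreting a failure.

You are asking only whether discrimination exists. Entries that ignore the tone fall on both frequencies alike, so they can weaken a real difference but cannot manufacture a consistent one. Score every entry as planned, and if you get that result, conclude that the strain distinguishes the frequencies.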